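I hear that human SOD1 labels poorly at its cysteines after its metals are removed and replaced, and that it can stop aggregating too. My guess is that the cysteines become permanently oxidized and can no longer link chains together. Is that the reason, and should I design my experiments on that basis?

Most labeling does disappear, probably through oxidation. Neither permanence nor a role in the reported resistance has been demonstrated. Fuller metal loading might explain the resistance, and some metal-free ALS mutants aggregate without free cysteines.

Plan around the labeling loss by measuring thiols alongside metals, since activity won't reveal it. Strip resistant protein again, confirm removal, relabel, and retest under unchanged conditions beside your original apo-protein. If aggregation returns, credit metals, for modified protein only unless labeling recovers. If just the control aggregates, switch to as-isolated SOD1 and state its occupancy.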